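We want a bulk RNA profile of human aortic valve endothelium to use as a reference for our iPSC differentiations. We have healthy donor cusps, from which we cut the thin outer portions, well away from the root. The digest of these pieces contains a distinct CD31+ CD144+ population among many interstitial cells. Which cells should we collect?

Collecting every CD31+ CD144+ cell is standard, and it misleads when vascular endothelium shares the gate. With vascular fraction f, a gene reads (1 − f)E + fV, where E and V are its endocardial and vascular levels. That is why iPSC valve cultures need a further LEPR+ CLDN5− sort.

Your cells, however, come from the thin parts of healthy cusps, which have no blood vessels. Their endothelium is the valve's surface lining, so f is effectively zero and the measurement reduces to E. Sort live CD31+ CD144+ singlets and sequence them as usual.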